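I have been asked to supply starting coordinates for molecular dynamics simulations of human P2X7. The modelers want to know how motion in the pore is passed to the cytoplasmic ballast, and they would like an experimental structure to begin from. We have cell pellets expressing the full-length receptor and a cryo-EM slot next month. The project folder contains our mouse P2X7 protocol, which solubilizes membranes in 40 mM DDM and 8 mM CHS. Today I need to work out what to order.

What do the simulations depend on? I have to build the cap, C-cys anchor and ballast, and those are exactly the parts that fade when the human receptor gets too little cholesteryl hemisuccinate. The mouse recipe could give me a respectable map of the ectodomain and pore with almost nothing beneath it. Worse, the modelers might take that gap as evidence of natural disorder.

So I will extract with 40 mM DDM and 17 mM CHS, about double the sterol that mouse needs. For 100 mL, that comes to 2.04 g DDM and 1.03 g CHS Tris salt. Standard premixes contain too little CHS, so I will order powders and leave time for sonication. The later buffers can stay as written.

I should remember that this is a working value with only qualitative support. Before handing over coordinates, I will classify an early dataset in 3D and record what fraction of particles shows the cytoplasmic region. If that fraction is low and my gel shows full-length protein, CHS is the first thing I will revisit.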